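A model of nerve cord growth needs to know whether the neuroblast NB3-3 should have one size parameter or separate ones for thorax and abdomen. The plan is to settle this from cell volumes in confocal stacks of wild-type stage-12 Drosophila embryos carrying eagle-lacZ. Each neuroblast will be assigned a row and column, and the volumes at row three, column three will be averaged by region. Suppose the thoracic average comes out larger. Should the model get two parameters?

Start from what each average contains. A grid coordinate records where a cell sits among its neighbours, so it identifies the same cell in two segments only if the arrangement is the same.

Here the arrangement differs. Abdominal hemisegments have four Eagle-positive neuroblasts, and thoracic ones have five. The additional cell takes row three, column three, and thoracic NB3-3 sits one place more laterally.

Let A be the mean volume of abdominal NB3-3, T that of thoracic NB3-3, and X that of the additional cell. The model needs T − A. Sampling by coordinate delivers

X − A = (T − A) + (X − T).

The last term is a difference between two separate stem cells with different progeny. More embryos will not shrink it, because the same substitution occurs each time. The planned comparison can thus show a regional difference even when T equals A.

Removing that term requires a label that separates the two thoracic neighbours and stays constant in NB3-3. Eagle fails, since both express it. Msh works, since the additional cell expresses it and NB3-3 lacks it in either region. The procedure follows from this.

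1. Stain for Msh and Deadpan along with the reporter, using Deadpan to keep progeny out of the measurements.
2. Drop the posterior Eagle-positive pair, NB6-4 and NB7-3. This leaves three candidates in the thorax and two in the abdomen.
3. Assign the single Msh-negative candidate to NB3-3.
4. Account for the others. The Msh-positive one lateral to NB3-3 is NB2-4. The Msh-positive one immediately medial to it, found only in the thorax, is the additional cell, provisionally called NB3-4.
5. Calculate T − A from the cells chosen in step 3.

Set the coordinate-based averages aside, and give the model two parameters only if the volumes of the Msh-negative cells support a regional difference.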